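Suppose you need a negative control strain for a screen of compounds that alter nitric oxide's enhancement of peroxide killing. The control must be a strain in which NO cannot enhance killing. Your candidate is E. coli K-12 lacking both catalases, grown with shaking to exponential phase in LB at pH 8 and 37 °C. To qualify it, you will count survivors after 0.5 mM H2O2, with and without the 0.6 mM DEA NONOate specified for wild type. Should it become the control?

**1. Most people would run the planned test and accept the strain if NO added no killing. Why would that mislead them?**

The strain would pass on a false negative. At this peroxide level, catalase-deficient cells are sensitized by 0.06 mM donor but not by 0.6 mM, although the larger dose works better in wild type. They retain a second pathway, involving blocked respiration and the flavin reductase Fre. Why the larger dose fails is unresolved.

**2. How should the candidate be tested?**

Confirm that the peroxide alone arrests growth without killing. Give 0, 0.06 or 0.6 mM donor once, each with and without peroxide, and plate at 45 minutes. For each dose, multiply the donor-only and peroxide-only surviving fractions. Combined survival below that product, by more than replicate scatter, means sensitization.

**3. Can the strain serve as the control if only 0.06 mM sensitizes it?**

No, because a response at either dose shows that NO can still enhance killing. Reject it as an NO-insensitive control, and test any replacement at both doses.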